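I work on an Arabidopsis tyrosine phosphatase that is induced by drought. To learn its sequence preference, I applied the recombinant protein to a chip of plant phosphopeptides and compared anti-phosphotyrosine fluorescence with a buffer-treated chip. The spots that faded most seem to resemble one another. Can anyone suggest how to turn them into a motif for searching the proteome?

Your motif could describe where the protein sticks. Enzyme sitting on a peptide can hide it from the antibody, and binding can be just as sequence-selective as catalysis. So can a contaminant's activity. Three questions need answers first.

Does fading require catalysis? Compare wild type with equally concentrated inactive mutant, scoring bright spots as 1 − (treated / buffer). Overlap needs follow-up, since a cysteine mutant may hold on to true substrates. Adding 100 µM orthovanadate or 600 µM free phosphopeptide should protect the spots, although protection might only reflect blocked binding.

Is protein left on the chip? Stain for the phosphatase itself. Also give enzyme and buffer chips 20 minutes in 6 M urea, 20 minutes in 3 M urea and water rinses before detecting phosphotyrosine. Recovery points to masking, while lasting loss supports chemical change.

Does product form? Follow soluble peptides over time by HPLC, stopping with 1% trifluoroacetic acid. Your leading hits and a known substrate should convert, and a randomly picked non-hit should not.

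Treat any motif as provisional in the meantime.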